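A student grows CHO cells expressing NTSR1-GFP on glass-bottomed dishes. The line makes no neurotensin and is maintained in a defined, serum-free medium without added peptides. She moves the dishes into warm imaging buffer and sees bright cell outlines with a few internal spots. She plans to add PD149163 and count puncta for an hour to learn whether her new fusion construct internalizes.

**1. When does an NTSR1 preparation need protection before its first image?**

It needs protection when native ligand can reach the receptor during preparation. Cutting live brain slices probably releases neurotensin, raising initial puncta and draining the surface pool. Those slices are kept in the reversible antagonist SR48692 at 1 μM from recovery until imaging.

**2. Does that reasoning apply to her dishes?**

It does not, because neither the cells nor the medium supplies neurotensin. A few internal spots are expected from receptor synthesis and constitutive turnover. Pretreatment would introduce a washout and possible carryover with no native ligand to block.

**3. How should she run and interpret the experiment?**

She should follow her original plan. After photographing the baseline, she adds a high agonist concentration, such as 10 μM, and revisits the same cells every 15 minutes. Parallel dishes receive vehicle. She subtracts each cell's initial count from its later counts and repeats the experiment on independent cultures. A rise beyond vehicle, accompanied by dimmer outlines, indicates that the construct internalizes.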